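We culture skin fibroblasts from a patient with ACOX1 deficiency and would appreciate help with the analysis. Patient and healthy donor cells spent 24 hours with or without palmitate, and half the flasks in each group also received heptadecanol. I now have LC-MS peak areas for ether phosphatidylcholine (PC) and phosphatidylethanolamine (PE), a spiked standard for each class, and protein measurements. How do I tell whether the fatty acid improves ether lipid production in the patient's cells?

Adding all labeled products together is conventional, but it can blur a rescue. In HeLa cells, palmitate nearly normalizes ether PE in beta-oxidation mutants without moving their ether PC, and it markedly depresses wild-type ether PC. Fibroblasts may differ, so examine each class independently.

For PE(O-39:7), compute (peak area / PE standard area) × standard amount / mg protein, then deduct the corresponding unlabeled value. An increase with palmitate in the patient's cells indicates rescue. Benchmark it against donor cells under both conditions. Process PC(O-37:4) likewise with its own standard, as a secondary result.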